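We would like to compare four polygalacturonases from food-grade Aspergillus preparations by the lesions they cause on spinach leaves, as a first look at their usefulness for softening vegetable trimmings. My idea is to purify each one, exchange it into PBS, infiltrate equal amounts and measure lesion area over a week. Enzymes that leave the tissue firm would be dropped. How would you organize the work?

Measure each enzyme's pH optimum, and test it on leaves in a buffer near that value before you drop it. The reason comes from nematode pectate lyases, one of which macerates Nicotiana benthamiana in hours at pH 3.8 but hardly marks it in PBS. Your enzymes and your plant are different, so the same thing may or may not happen. Many fungal polygalacturonases prefer acid, however, which makes it worth checking.

1. Incubate each enzyme with polygalacturonic acid in phosphate-free buffers from about pH 3.5 to 9, keeping time and temperature constant. Measure reducing sugars against an enzyme-free blank at every pH. The 235 nm assay used for lyases will not work, because hydrolases do not create the double bond it detects.

2. Dialyze most of each preparation into the buffer closest to its peak, such as acetate for an acidic enzyme. Put the remainder into PBS so that you can see whether the choice matters in spinach.

3. Infiltrate both versions at the same concentration on several plants. You can borrow 0.3 to 0.5 mg/mL from the lyase work as a starting dose.

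4. Place a patch of the matching buffer alone beside each enzyme patch. This exposes direct injury from the acid, though any help the buffer gives to digestion will remain hidden.

5. Record softening and lesion area at five hours, two days and seven days. Write the buffer next to every value, and treat any ranking across buffers as provisional.

6. If you would prefer a single buffer, try a phosphate-free candidate on the enzymes with the lowest and highest optima. Compare it with their own buffers at equal, nonsaturating doses, with salt and calcium matched and buffer-only patches included. Adopt it only if each enzyme gives clear, similar lesions in both.

Keep any enzyme that softens spinach beyond its control in its own buffer, even if its PBS patch stays firm.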